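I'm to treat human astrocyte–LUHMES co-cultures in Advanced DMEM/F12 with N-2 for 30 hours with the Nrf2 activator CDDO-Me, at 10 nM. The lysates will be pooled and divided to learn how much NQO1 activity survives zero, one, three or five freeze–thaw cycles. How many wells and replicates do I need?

I'll be stimulating cells whose surroundings may stimulate them already, and a response that's under way leaves less for a drug to add. This medium can raise astrocytic Nrf2 so far that Keap1-directed activators give roughly no induction in co-culture. If I wanted a fold change over vehicle, I'd test Neurobasal with B-27 before counting replicates.

But that problem needs a comparison between treated and untreated cells, and mine is between portions of one lysate. Whether drug or medium prompted its synthesis, the same enzyme goes into the freezer.

I'll keep the medium. Four conditions in triplicate make twelve aliquots, so I'll plate enough wells to fill those, assay within the linear range, and express each activity relative to the unfrozen aliquots.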